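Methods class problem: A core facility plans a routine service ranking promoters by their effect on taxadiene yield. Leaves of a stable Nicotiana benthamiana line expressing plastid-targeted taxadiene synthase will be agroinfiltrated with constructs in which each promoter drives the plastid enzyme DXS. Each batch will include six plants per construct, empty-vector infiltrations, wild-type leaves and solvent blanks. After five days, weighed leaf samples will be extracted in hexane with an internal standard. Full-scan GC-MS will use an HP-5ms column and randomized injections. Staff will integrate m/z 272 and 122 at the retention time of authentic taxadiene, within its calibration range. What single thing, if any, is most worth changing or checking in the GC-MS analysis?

The ranking depends on the integrated peak being taxadiene, and on its area tracking the amount in the leaf. Randomized injections deal with drift, the internal standard corrects for volume and injection differences, and solvent blanks reveal carryover. Working within the calibration range disposes of detector saturation.

Peak identity is the link I should press hardest. DXS raises precursor supply to plastid isoprenoids generally, so a strong promoter could increase other diterpenoids too. A diterpene hydrocarbon would have a molecular ion at m/z 272, and an alcohol such as geranyllinalool or geranylgeraniol can give the same ion by losing water. If one coeluted with taxadiene and appeared only with extra DXS, neither wild-type leaves nor empty-vector infiltrations would expose it, and I might reward a promoter for making the wrong product.

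For that to mislead me, though, the compound would have to match the authentic standard's retention time and contribute substantially at m/z 122. That fragment dominates the taxadiene spectrum, whereas acyclic prenyl compounds mainly give ions such as 69, 81 and 93. Staff are already integrating both 122 and 272, so an interference large enough to matter should make the two disagree, and the full scans are there to resolve any such disagreement. The line also expresses a synthase dedicated to turning the extra precursor into taxadiene, so I have little reason to expect a hidden compound to dominate.

Taxadiene synthase does make a minor double-bond isomer that elutes nearby. But every plant has the same enzyme, so that fraction should stay about constant and would not reorder promoters. Nor am I worried about decomposition in the inlet, since taxadiene is a hydrocarbon that runs well on this column without derivatization.

I find no analytical risk large enough to justify a change or an extra check, and I would run the GC-MS analysis as planned.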